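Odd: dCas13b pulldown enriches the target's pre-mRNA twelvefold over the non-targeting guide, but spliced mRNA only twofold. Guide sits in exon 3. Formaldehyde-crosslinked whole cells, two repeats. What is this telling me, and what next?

Most likely your dCas13b is binding mainly in the nucleus, before splicing, especially if it carries an NLS or the guide is U6-driven. U6 guides stay mostly nuclear even when the protein is cytoplasmic. Ribosomes may also displace it from mature mRNA if exon 3 is coding.

1. Run no-RT controls on DNase-treated samples first, because formaldehyde can capture the gene's DNA, which intronic primers amplify.
2. Compare percent input and raw Cts. A near-undetectable pre-mRNA background can inflate fold enrichment.
3. Check localisation by immunofluorescence. If you want mature mRNA, replace any NLS with an export signal and add a 3′ UTR guide. Try a U1 cassette, whose guides are exported, beside U6 and see whether spliced mRNA recovery rises.
4. Run RT-PCR from exon 2 to exon 4, since binding could cause skipping and remove your spliced target.

If you sonicated, keep both amplicons close to the guide, as a distant one underreports binding.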